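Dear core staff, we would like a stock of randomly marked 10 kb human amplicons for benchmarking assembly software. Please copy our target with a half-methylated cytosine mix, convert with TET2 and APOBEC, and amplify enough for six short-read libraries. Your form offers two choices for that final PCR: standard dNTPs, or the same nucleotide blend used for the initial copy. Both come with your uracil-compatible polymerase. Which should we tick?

Thank you for asking before submitting. The first choice assumes that once a sequence has been rewritten, any normal reaction can reproduce it. For long molecules with many changed bases, that assumption can fail outright. The information is there, but full-length copies scarcely accumulate, and we can't tell you the mechanism.

Your stock would be made entirely from such molecules. You could pay for the conversion, use up your DNA and receive too little for even one library, with the conversion enzymes the likely scapegoat.

Please tick the second box. The blend contains 5-methyl-dCTP, which belongs in the PCR after conversion as well as in the initial copy. With it, converted 10 kb templates that fail in standard dNTPs can amplify efficiently. It won't add or erase marks, because it pairs with G just as cytosine does.

We would begin with 100 µM each of 5-methyl-dCTP and dCTP, and 200 µM each of dATP, dGTP and dTTP. That ratio is borrowed from the copying step, and the supporting evidence covers only one region. We'll therefore run a small standard reaction next to it, and scale up at the lowest cycle number that gives sufficient full-length product.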